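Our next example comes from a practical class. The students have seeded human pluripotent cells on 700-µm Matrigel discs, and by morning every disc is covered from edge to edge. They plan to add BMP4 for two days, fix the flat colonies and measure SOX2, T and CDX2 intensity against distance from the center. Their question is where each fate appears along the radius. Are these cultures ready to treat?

Yes, they are ready. Full islands cause trouble when you want a central protrusion under SB431542 and CHIR99021. There you induce while islands are at least half covered but still open, because confluent ones mostly make domes despite correct center and edge markers. But this class is using BMP4 to map fates in a flat colony, an assay that normally starts at confluence. So they should add the BMP4, stain on schedule and average the radial profiles across colonies. Those profiles directly answer the question they asked.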